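Reading quickly, I'd take the calcium lost from a dendrite under T-type channel blockers as those channels' share. But the drugs also shrink the voltage spike that opens other channels, so that share is probably overstated.

Bafilomycin, used to stop lysosomal digestion, has a similar catch. The pump it inhibits also acidifies the Golgi, where cargo probably stalls, hiding its normal delivery to lysosomes. Both treatments change more than the step being questioned.

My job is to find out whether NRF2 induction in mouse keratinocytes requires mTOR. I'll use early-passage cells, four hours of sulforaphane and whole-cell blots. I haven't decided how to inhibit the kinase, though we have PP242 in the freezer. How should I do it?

PP242 would be my channel blocker, and NRF2 my calcium. Any additional action that lowers NRF2 would inflate mTOR's importance. Unlike the spike or the Golgi, though, I have no identified bystander to measure, so I need independent inhibitors.

In HEK293T cells, PP242 can block induction that survives Torin1, rapamycin and starvation, probably off-target, so NRF2's short life doesn't establish a need for mTORC1. Findings vary between labs, and in keratinocytes this is only a suspicion.

I'll test all four against vehicle, with and without sulforaphane, starting Torin1 at 250 nM and matching PP242 to it on phospho-S6K and phospho-4E-BP1. If PP242 alone blocks, I'll report a probable off-target effect. If Torin1 agrees, I'll seek genetic confirmation before proposing a mechanism.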